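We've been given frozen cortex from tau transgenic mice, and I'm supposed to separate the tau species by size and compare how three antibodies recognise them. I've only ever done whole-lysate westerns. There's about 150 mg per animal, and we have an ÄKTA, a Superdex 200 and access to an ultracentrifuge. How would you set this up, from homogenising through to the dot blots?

I'd run a detergent-free soluble extract over the Superdex 200 and dot every fraction onto three identical membranes. Practise on spare tissue first, and include a non-transgenic control if you can.

- Dounce each cortex on ice in five volumes (750 µL) of TBS with protease and phosphatase inhibitors. Avoid detergent and sonication, which can change the sizes.
- Spin at 10,000 g for 15 minutes at 4 °C. Keep the pellet and 50 µL of supernatant as your input.
- Match samples by BCA and inject 500 µL the same day. Assuming a 10/300 column, run cold TBS at 0.5 mL/min and collect 0.5 mL fractions from 6 to 20 mL in low-binding tubes.
- Dot 2 µL of each unboiled fraction onto nitrocellulose, or 50 µL with a vacuum manifold. Add an input dilution series to check linearity.
- Dry, block for an hour in 5% BSA in TBST, and probe overnight at 4 °C, starting around 1:1,000.
- Probe a fourth membrane for total tau, and run a fifth with secondary only, since anti-mouse secondaries detect endogenous IgG.

Divide each antibody's signal by total tau in that fraction, then compare the profiles, since raw intensities also reflect affinity.

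Expect large assemblies at the void, around 8 mL, and monomer around 12 to 14 mL. Tau is disordered and elutes far earlier than its mass predicts, so globular standards can make monomer look like oligomer. Recombinant tau is a better marker. Confirm key fractions by western, and ask about local handling rules, since these extracts can seed aggregation.

I'd leave the ultracentrifuge out of the main prep because it pellets the larger species. If you want fibrils too, re-extract the saved pellet in buffer with 0.8 M NaCl and 10% sucrose, clarify, incubate in 1% sarkosyl for an hour, and pellet at 100,000 g for an hour. If the interesting signal sits in the void, switch to Superose 6 or a sucrose gradient.

If you put any sarkosyl-treated material over the column in TBS, check late fractions on a sucrose gradient before calling them small. Large detergent-treated prion aggregates can elute near BSA, apparently sticking to the matrix until the sample's micelles release them, though this may not hold for every prion prep, or for tau. Truly small species will stay near the top of the gradient with your monomer marker.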